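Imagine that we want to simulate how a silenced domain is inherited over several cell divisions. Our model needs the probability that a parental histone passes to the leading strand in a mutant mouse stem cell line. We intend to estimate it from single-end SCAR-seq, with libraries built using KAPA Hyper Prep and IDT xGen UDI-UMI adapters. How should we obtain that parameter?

A rushed estimate could hand the silenced state to the wrong sister. Such libraries appear to read out the strand complementary to nascent DNA, preserving the score's size while reversing its sign.

So we send a known leading-biased sample, H4K20me2 in MCM2-2A mouse embryonic stem cells, through the identical workflow. We take forward minus reverse mapped reads, divided by their sum. Uncorrected, that should fall below zero left of initiation zones and above zero to the right. If we see the mirror image, we first try multiplying our scores by −1, exactly once. When the control matches, we fit the model.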